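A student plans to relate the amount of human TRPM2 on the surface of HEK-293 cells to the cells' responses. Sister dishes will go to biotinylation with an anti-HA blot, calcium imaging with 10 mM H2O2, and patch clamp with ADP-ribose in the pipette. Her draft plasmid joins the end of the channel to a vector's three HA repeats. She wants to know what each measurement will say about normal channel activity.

Whole-cell current follows I = N × Po × i, where N counts surface channels, Po is open probability and i is single-channel current. Biotinylation reflects only N, whereas currents and calcium entry also require opening. A strong surface band can therefore accompany a nearly silent channel.

C-terminal 3xHA produces just this mismatch. Human TRPM2 still reaches the membrane, but peroxide responses nearly vanish and currents stay small even at high ADP-ribose. The tag probably lowers Po by disturbing NUDT9H, the terminal domain needed for gating.

It follows that the tag itself must change. Encode one HA copy and then an immediate stop in the reverse primer, ahead of the cloning site, and verify that the vector's repeats fall after that stop. This largely recovers activity.

Because a blot cannot report opening, validation must be functional. Compare single-HA, untagged and mock cells by Fura-2 and by peak current divided by capacitance, using 0.2 and 0.6 mM ADP-ribose with equal pipette calcium. The supporting evidence is too sparse to assume complete recovery.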